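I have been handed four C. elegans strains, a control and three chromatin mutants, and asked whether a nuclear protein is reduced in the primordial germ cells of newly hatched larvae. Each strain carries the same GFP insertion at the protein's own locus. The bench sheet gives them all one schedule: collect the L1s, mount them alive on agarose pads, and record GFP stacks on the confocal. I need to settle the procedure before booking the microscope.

I should keep the common schedule and compare background-subtracted nuclear GFP per worm at identical microscope settings. Separate timing would matter if I were opening L1s with pronase for antibody staining. Strains can digest at very different rates, so I would then stop each tube when fragments and single cells began to increase. But these larvae are imaged alive, and their fluorophore is made inside the cells. No stain has to cross the cuticle, so uneven permeabilization cannot make a mutant look dim. I will book one session for all four strains per replicate.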